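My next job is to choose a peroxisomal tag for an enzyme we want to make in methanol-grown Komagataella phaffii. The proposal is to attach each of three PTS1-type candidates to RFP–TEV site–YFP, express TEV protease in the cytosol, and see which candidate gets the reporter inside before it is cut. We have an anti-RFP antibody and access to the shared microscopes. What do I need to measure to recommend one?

Methanol makes this yeast's peroxisomes much larger, so I can't borrow the volume share of about 0.0085 used for glucose-grown Saccharomyces cerevisiae. I'll estimate that share, v, in each strain from image stacks with a peroxisomal marker.

The readout matters even more. In S. cerevisiae, lysate blots fail to separate PTS1 from ePTS1, while imaging at high protease puts them about tenfold apart. Matching bands therefore wouldn't persuade me that my candidates are equal. Imaging is my starting point, though its carryover to Komagataella is unproven.

I'll image live cells by confocal microscopy, with the same strong protease expression for every tag and a no-protease control. B will be mean peroxisomal RFP brightness over mean cytosolic RFP brightness, and f = Bv/(Bv + 1 − v) will give an approximate fraction imported before cleavage. If the strains share v, B alone gives the order.

I'll recommend the top tag once a protease-free test, such as sequestration of an enzyme from its cytosolic substrate, supports that order.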